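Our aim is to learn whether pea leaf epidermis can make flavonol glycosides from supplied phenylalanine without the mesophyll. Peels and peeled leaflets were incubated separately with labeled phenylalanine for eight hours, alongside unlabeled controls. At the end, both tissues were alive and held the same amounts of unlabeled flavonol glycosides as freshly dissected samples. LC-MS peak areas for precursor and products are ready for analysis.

Comparing separately incubated tissues is the standard approach, and it misleads when a tissue loses its metabolites in medium, as lupin epidermis does. That calls for labeling whole leaves and peeling afterward. These pea tissues stayed alive and kept their original pools, so we will compare them directly as planned. We will normalize labeled product to tissue mass and internal standard, calculate 100 × labeled / (labeled + unlabeled), and check precursor uptake. Labeled product above control background in the peels will indicate that epidermis can perform the synthesis alone.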